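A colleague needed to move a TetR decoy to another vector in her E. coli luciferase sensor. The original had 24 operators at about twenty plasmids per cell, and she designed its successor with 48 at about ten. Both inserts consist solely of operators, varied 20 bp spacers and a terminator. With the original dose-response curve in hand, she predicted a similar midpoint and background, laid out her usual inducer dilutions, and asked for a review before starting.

The usual approach is to match operators per cell, and its flaw is that it ignores what surrounds them. That matters when one array holds its operators inside intact promoters and the other leaves them bare. Bare operators sequester TetR more strongly, even if those promoters have no downstream gene, so such a swap raises leak, reduces fold induction and lowers the midpoint.

Here, however, neither insert contains a promoter, and both use the same spacing. She is comparing like with like, and counting is the right way to predict the outcome. The original supplies 24 × 20 = 480 sites per cell, and its successor supplies 48 × 10 = 480. She has no reason to trim the new array or shift her dilutions downward.

She should run the titration as planned, including each empty vector, since a backbone can itself affect growth and output. She can then fit her usual Hill curves and compare midpoint, leak and fold induction, allowing for the copy numbers being approximate. The design is approved as submitted.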